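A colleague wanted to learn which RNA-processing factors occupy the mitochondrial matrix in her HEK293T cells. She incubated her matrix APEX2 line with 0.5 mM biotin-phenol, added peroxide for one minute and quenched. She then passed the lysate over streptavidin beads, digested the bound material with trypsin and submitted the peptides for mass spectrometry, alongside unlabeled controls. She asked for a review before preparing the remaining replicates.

Keep the same conditions for the remaining replicates. The customary 0.5 mM probe dose becomes a handicap when RNA itself is being tagged and recovered. In that case, 5 mM biotin-aniline improves yield without the off-target RNA that concentrated biotin-phenol brings. Although her question concerns RNA processing, she is measuring peptides, so the molecules that need tagging are proteins. Biotin-phenol at 0.5 mM with a one-minute pulse was established for exactly that purpose. She can go on to compare protein enrichment against her controls in the normal way.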